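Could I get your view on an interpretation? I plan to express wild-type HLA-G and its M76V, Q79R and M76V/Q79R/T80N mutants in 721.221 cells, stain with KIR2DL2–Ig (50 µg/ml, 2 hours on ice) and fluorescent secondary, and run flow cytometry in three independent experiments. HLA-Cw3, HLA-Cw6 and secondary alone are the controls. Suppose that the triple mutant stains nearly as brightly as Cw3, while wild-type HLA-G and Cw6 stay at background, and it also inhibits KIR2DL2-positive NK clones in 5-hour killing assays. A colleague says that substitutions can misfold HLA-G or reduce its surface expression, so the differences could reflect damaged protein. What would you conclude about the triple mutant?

Let's start with which way damage would push us. Misfolding or poor surface delivery normally loses binding, whereas our triple mutant gains it. We have installed the Cw3 residues at 76, 79 and 80, on the helix that KIR2DL2 contacts. For damage to explain that, denatured protein would have to create stickiness approaching that of a real ligand and also engage an inhibitory receptor on live NK cells. That is very unlikely.

Next, what else differs between our transfectants? Expression need not cancel between separate lines. But to go from background to nearly Cw3 brightness on abundance alone, wild-type HLA-G would have to be scarcely expressed, and it normally reaches the surface well in 721.221 cells. W6/32 staining would confirm comparable levels. That matters most for interpreting a negative single mutant or ranking affinities, and it cannot undo the triple mutant's positive result.

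We should also ask whether the killing assay reports the same receptor. NK clones can carry LILRB1, which recognises HLA-G, or NKG2A, which recognises HLA-E loaded with the HLA-G leader peptide. Wild-type HLA-G shares both routes, so it is our best comparator, and KIR blockade would settle the attribution for any given clone. Neither receptor can explain staining by KIR2DL2–Ig.

So we conclude that the triple mutant is surface-expressed, folded well enough to be recognised, and a KIR2DL2 ligand, with NK inhibition supporting functional recognition. The three substitutions together are sufficient to confer Cw3-like binding on HLA-G, although this result alone does not show that each is required.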